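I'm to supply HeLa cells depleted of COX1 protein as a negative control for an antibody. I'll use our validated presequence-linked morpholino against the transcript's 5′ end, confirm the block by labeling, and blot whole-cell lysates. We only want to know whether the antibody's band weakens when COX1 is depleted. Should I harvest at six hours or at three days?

I'm stopping a message from being read, and an unread message doesn't necessarily stay at its old level. This kind of morpholino can sharply lower COX1 mRNA in human cells, although it cleaves nothing. Impaired translation is the proposed cause, but labs disagree on what inhibiting translation does to this RNA. Any claim about protein made per transcript would need an RNA check.

My question involves no such ratio. Whether the message sits idle or disappears, less COX1 is made, and a true COX1 band must fade. What matters is how long the existing protein lasts. Synthesis drops within three hours, but the protein declines over days. I'll harvest at three days and run the ordinary blot beside control lysate.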